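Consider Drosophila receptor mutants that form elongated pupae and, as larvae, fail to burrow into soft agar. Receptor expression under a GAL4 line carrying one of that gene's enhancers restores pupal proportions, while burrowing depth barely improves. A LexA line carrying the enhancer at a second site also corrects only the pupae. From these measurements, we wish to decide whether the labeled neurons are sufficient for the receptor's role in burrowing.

As rough bookkeeping, write rescued depth as R = W − M − D, where W is wild-type depth, M is the uncorrected mutant deficit, and D is impairment from the driver itself. Reading W − R as missing cells assumes D = 0. Normal pupae cannot establish this, since D differs between traits. Nor can LexA, since the shared fragment may carry D along.

Hence estimate D for each driver by comparing receptor-normal, effector-free larvae with and without it, matching background and rescue copy number. Then rescue using only an unrelated, overlapping driver whose D is zero. Only a remaining shortfall suggests missing cells.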